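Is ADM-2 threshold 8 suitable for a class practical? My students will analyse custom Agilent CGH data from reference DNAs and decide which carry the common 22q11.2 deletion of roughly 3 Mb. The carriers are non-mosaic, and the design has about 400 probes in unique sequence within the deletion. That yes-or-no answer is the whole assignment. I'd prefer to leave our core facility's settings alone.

Yes. Threshold 8 causes trouble when you need variants spanning just two to five probes, many of which it misses. Your target is a full one-copy loss across 400 probes, so it will score far above the cutoff.

Broad, shallow artifacts can also pass, so have students check that the call averages below −0.3 in log2 ratio, with at least a third of its probes below −0.8, and view the plot. Dropping to 6 would add nothing to this assignment. Leave it at 8.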